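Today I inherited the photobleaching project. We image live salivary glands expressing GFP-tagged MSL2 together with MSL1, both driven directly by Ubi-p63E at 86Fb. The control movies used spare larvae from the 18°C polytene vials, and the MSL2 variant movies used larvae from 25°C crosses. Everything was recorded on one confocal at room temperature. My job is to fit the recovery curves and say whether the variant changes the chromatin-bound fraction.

Each curve reflects protein that built up while the larva grew, so a common stage temperature does not equalize the samples. Ubi-driven MSL1 and MSL2 can reach higher levels at 18°C, contrary to the familiar GAL4/UAS pattern. If binding sites fill up, the controls could have a larger free pool, and I would wrongly credit the variant with better binding.

My priority is therefore new movies of both genotypes, reared together with equal transgene copies.

To judge the old movies, I will grow the control line repeatedly at each temperature and blot glands of the imaged sex and stage. I need both partners probed, wild-type male lanes and serial twofold dilutions. R is the cool sample's signal per loading control divided by the warm sample's. If the confidence interval for log R clears zero on the positive side, dose confounds the original comparison. A value of R near one would make that unlikely.

This behavior is known from only one genotype, so for our GFP fusion it remains a prediction.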